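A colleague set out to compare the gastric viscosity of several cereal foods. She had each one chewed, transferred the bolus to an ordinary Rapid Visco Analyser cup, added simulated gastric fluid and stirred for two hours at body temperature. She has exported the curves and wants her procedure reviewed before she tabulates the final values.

The smooth cup may have let each bolus travel with the paddle without mixing, and even tidy curves cannot exclude this. She should repeat the runs with the standard paddle and three vertical plastic baffles, each 1 × 1 × 50 mm, fixed to the wall 120° apart. These narrow the gap to about 1 mm and give the lump something to break against. After checking that nothing rides on the paddle, she should compare final baselines and retain the brief spikes, probably caught fragments, as a qualitative record of disintegration.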